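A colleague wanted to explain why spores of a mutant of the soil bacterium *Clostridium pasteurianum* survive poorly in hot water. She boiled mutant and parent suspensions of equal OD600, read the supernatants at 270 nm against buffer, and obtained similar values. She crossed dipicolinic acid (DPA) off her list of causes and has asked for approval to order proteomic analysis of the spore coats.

The order should wait, because DPA loss causes wet-heat sensitivity and has not been excluded. Spores with next to no DPA can give high A270 whether boiled or not, since other compounds absorb there. This is documented in *C. difficile*, and only controls will show whether her organism behaves similarly.

Above all, each preparation needs an unboiled counterpart. She should make three preparations per strain and count the spores, as equal OD600 may not mean equal numbers. Paired tubes (about 2 × 10^7 spores in 1 ml) should spend an hour boiling or at 37°C before pelleting. She should report both absorbances and the gain.

For confirmation, she should add 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and read 15 minutes later (excitation 270 nm, emission 545 nm). With linear, buffer-matched standards and good spike recovery, DPA per spore is (boiled − unboiled concentration) × extract volume / count.

Normal content would justify examining other causes. Missing DPA would make its synthesis or uptake the better lead.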